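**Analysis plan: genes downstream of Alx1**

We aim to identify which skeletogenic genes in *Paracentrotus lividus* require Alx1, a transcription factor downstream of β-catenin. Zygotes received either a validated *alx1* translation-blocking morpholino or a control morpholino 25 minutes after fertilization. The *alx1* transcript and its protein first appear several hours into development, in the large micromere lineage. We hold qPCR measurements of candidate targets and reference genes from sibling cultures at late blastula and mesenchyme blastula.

We will compare knockdowns directly with stage-matched sibling controls, calculating fold change as 2^(−ΔΔCt). Reproducible decreases exceeding twofold will count as dependence, and stable genes will be reported as showing no detectable requirement.

Injection after fertilization can conceal dependence when the targeted protein has already been made. This happens with β-catenin, whose first 20 minutes or so of translation suffice for skeletogenic gene activation. Here the morpholino arrived hours before its target transcript existed, so no Alx1 could have accumulated beforehand. The zygote injections are suitable as they stand.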